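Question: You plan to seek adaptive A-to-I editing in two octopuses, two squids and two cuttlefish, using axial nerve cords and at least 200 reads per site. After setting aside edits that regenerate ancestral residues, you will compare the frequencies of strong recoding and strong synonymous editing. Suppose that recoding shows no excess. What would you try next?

Model answer: Deeper sequencing is unlikely to help, because 200 reads readily reveal strong editing.

The design hands a whole category to one hypothesis although the other predicts it too. Doing so can remove the signal before the search begins. Adaptive editing requires two tolerated residues, making formerly encoded ones natural candidates. Their removal could hide adaptation, so the negative result would not establish its absence.

I would put them back, because earlier tolerance of G does not demonstrate compensation, and test whether every site could simply prefer A or G. For each path, I would infer ancestral editing without its descendant and count strong (above 10%) recoding and synonymous sites, N and S, and weak (below 5%) ones, Nw and Sw. Assuming weak sites prefer A and selection against unwanted editing doesn't slacken as editing rises, at most NA = S × Nw/Sw prefer A, leaving NG = N − NA.

With background nonsynonymous and synonymous A-to-G rates RN and RS, I would simulate NA × RN + NG × RS. The P value is the fraction of totals at or below the observed substitutions. A deficit would support adaptation in the group without identifying sites. As coleoid findings differ between labs, I would repeat the test with altered species sampling, and again with an altered ancestral editing rule.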